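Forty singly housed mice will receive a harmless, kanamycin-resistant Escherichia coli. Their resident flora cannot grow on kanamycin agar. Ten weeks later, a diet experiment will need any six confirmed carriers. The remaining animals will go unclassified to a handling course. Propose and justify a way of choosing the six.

Model answer: Resident bacteria might seem likely to confuse the identification, but these cannot grow on the selective agar.

The obvious test, fecal culture, detects carriage through a later event, shedding, and such tests can miss real positives. A nuclease cutting near a dispensable chromosome end in fission yeast, for example, looks inactive in a killing assay because the cells repair the end and survive. Similarly, mice can carry a strain through months of negative feces, so comparisons of final colonization require gut segments.

That error, however, needs someone to read a negative as absence. Here any six carriers will do, and nothing is concluded about the others. Overlooking a carrier does not make a chosen mouse any less positive.

I would therefore collect fresh pellets at week ten, homogenize them, plate them on kanamycin agar, and enrol six mice whose samples clearly yield the strain.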